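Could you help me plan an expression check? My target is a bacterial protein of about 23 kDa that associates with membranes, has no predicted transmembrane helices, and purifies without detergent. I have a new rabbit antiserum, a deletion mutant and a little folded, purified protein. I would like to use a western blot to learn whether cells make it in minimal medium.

Compare boiled and unboiled aliquots on your very first blot. Boiling abolishes detection of native Helicobacter pylori ComFC with one antibody, and that protein is also small, membrane-associated and purified without detergent. Whether yours behaves likewise is unknown, so a blank boiled lane alone would justify neither rejecting the serum nor calling the gene silent.

Prepare wild-type and mutant extracts on ice with protease inhibitors. Add SDS sample buffer, split each in two, and boil one portion. Promptly load equal amounts of all four on a single gel, because proteases may still work in the unheated portions.

Your target is the band that the mutant lacks. Look along the whole lane, since unboiled protein need not run at 23 kDa.

If neither wild-type lane has a specific band, expression remains an open question. Spike a dilution series of your purified protein into unboiled extract to find how much you could have detected. If there is a band, adopt unboiled preparation when heat weakens or removes it, and keep boiling when heat leaves it equal or stronger.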